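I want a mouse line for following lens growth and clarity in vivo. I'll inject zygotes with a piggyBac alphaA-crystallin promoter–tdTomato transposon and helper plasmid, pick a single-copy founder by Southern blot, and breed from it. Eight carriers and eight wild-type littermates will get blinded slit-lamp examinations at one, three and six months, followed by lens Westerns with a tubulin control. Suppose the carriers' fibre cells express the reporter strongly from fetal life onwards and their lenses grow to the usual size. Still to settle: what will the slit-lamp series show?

I'm tempted to expect clear lenses, since tdTomato is well tolerated in many tissues. But that reputation comes from cells that turn over their proteins and don't need to transmit light. Mature lens fibres lose their organelles, keep their proteins for life and stay transparent through very close, even packing of crystallins. Normal growth tells me little about those optical properties.

First I have to consider that I'm filling the lens with a pigment. tdTomato absorbs strongly near 554 nm, with an extinction coefficient of about 138,000 per molar per centimetre. As a rough estimate, just 10 micromolar across a 2 mm lens would absorb nearly half the light at that wavelength. Strong expression from a crystallin promoter could easily reach that, even from one copy. The slit beam will also excite orange-red fluorescence, veiling the backscatter I want to grade and revealing the genotype.

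Then I wonder about true scattering. The reporter and its fragments will remain in the oldest fibres, ageing among crowded crystallins. Only a small fraction needs to form large aggregates to produce haze. Alpha-crystallin offers some protection, but its capacity is finite. With strong expression from fetal life, I think some haze is a real prospect, though its severity can't be predicted. A Western could show fragments, but would not establish clarity.

I therefore expect carriers to have normal-sized but visibly pink-red, glowing lenses that transmit less light than their littermates', from the first examination onwards. Any added haze is likeliest to be central and to increase by six months, although a dense cataract needn't follow. I wouldn't treat this line as a neutral reporter of clarity. I would separate colour from scattering using illumination beyond about 650 nm or near-infrared OCT, check insoluble lens protein for the reporter, and choose a weaker expresser if scattering is raised.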